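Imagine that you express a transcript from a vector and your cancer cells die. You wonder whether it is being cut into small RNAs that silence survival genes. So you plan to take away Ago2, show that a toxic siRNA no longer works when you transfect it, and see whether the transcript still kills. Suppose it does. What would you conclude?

Express a seed-acting shRNA just as you express your transcript, and compare it with a scrambled hairpin, with and without Ago2. Why bother? Because in human colon cancer cells, taking away Ago2 stops transfected siRNAs from killing, and expressed shRNAs kill anyway. Your siRNA cannot speak for your transcript. Labs disagree on this result, so let that hairpin be the check in your own cells. If it still kills, leave the question open. Hold your transcript's failed rescue against RNA interference only when the hairpin's cells recover.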